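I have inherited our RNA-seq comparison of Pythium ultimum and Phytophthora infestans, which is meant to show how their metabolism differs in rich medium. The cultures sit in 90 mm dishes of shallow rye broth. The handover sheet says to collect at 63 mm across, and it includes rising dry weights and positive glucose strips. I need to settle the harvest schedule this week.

I need to know how much free amino acid remains. That diameter means (63/90)² = 49% coverage, probably too late when half can disappear by 20%. Neither check reassures me, since mass rises after exhaustion and glucose says nothing about nitrogen. I could mistake different starvation responses for ordinary species differences.

I'll pilot both species, assay filtered, deproteinized broth, and divide by the uninoculated concentration. I'll aim for about half or more remaining, trying 40 mm first, then verify every harvested dish. That cutoff is unproven, so I'll also check younger mats.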